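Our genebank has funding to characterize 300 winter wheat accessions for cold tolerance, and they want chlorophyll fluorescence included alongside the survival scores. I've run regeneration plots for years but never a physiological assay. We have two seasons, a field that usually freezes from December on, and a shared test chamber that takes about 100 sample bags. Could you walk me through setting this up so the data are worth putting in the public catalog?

I'd freeze detached leaves from field-hardened plants in late winter, after weeks of frost but before spring growth, since freshly hardened leaves tend to predict survival poorly. Test all 300 accessions in both seasons. Sow two or three randomized replicates, split into blocks that each fit one chamber run: 75 accessions plus five checks spanning hardy to tender. That makes eight to twelve runs per season, with room for repeated checks.

Aim for February, confirming that timing against your survival scores. Bag six to eight young, fully expanded, undamaged leaves per plot with a little crushed ice to prevent supercooling, and keep them cold. Practice on the checks first at −12, −15 and −18 °C, choosing the temperature that separates them best.

Hold at −2 °C for an hour, cool at 2 to 3 °C per hour, hold the minimum for two hours, and thaw slowly in darkness. Keep a logger among the bags and leave some check leaves unfrozen. At a fixed time after thawing, dark-adapt for 20 to 30 minutes at room temperature and measure mid-leaf with a fast (OJIP) fluorometer. Record Fv/Fm and the performance index, but rank on trapping (TRo/CS), electron transport (ETo/CS) and reaction-center density (RC/CSo, RC/CSm), which track survival more consistently. Higher means hardier. As a provisional check, all four should correlate negatively with dissipation (DIo/CS) across accessions. Positive or mixed signs suggest insufficient acclimation, so resample later. Allow two people a day per run, and barcode the bags.

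Count plants in autumn and after spring regrowth. If winter kills almost nothing or ruins the foliage, freeze crowns from a subset for validation. Publish means adjusted for run and season, with standard errors, check values, sampling dates, frost history and the protocol, listing leaf tolerance separately from survival.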